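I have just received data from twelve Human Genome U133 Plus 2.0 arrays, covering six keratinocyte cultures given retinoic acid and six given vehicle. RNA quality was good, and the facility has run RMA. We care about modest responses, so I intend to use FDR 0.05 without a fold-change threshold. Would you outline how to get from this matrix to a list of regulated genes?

Your plan needs a check ahead of the tests. RMA values can still carry distortion that depends on intensity, seemingly more often when induction and repression are unequal. If it differs between treatments, stable genes become significant and can make up most of a long list. If it differs among replicates, it hides real responses. Adding a 1.5-fold threshold would mask many artifacts, but their small p-values would still make your FDR optimistic.

Begin by plotting treated minus vehicle mean log2 expression against the average of the two, with a lowess line. Also plot each array against the reference described below. Flat clouds centered on zero mean you can proceed to testing. A tilt, arch or S calls for global rank-invariant set normalization:

1. Delete the control probe sets and call the remaining row count N.
2. Rank rows within each array, then calculate each row's rank variance over all twelve.
3. Remove the (N − 5000)/4 rows with the largest variance. Repeat with fresh ranks until four rounds have left 5,000. Fresh ranks matter because strong responders push unchanged genes out of position.
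4. For all N rows, average the middle six of the twelve values to get the reference r.
5. For each array's values x, compute M = x − r and A = (x + r)/2. Fit a lowess curve f(A) to M, with span 0.25, through those same 5,000 rows only. Including everything could remove part of the retinoid response.
6. Interpolate to every row and replace x with x − f(A).

Make sure each curve follows its points. Where coverage is patchy, raise the span toward 0.5 and watch the ends. Once the plots are level and average replicate variance has dropped, run your tests and compare with the uncorrected list, which may be longer or shorter.

This requires many unchanged genes across the intensity range. It cannot recover a uniform shift or fix gene-specific batch effects.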